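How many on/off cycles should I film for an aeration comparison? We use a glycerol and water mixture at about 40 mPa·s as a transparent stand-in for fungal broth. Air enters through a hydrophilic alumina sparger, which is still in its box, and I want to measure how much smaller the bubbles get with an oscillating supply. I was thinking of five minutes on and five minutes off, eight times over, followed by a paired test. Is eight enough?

Your liquid is viscous and wets the sparger, so only readings taken before the first oscillation are trustworthy controls. Reverse pulses probably draw liquid into the pores, leaving later steady bubbles roughly a quarter to a half smaller for thirty minutes, possibly until drying. Cycling would understate your benefit.

Start dry, film all the steady footage once size stabilizes, and only then oscillate at matched outlet flow. Report 1 − (oscillated mean diameter/original steady mean diameter). The evidence is limited, so check for yourself by filming steady flow again afterward, keeping that footage separate.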